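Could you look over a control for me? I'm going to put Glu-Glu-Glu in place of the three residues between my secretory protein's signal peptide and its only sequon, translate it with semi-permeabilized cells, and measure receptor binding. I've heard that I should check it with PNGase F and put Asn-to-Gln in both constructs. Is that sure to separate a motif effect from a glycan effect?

Yes. Asn-to-Gln removes the attachment site from both proteins, so a remaining binding difference cannot come from one having that glycan. In Cab45, the motif mutation still impairs SURF4 binding when both forms lack it.

What I can't predict is whether your mutant will lose its glycan. Cab45 does in vitro, despite signal cleavage and an intact sequon, but not every acidic mutant does, and experience differs across labs. The digest is how you find out.

Run the protease-protected products on one long gel, before and after PNGase F, and verify that wild type falls. If the mutant falls just as far, it is glycosylated. If it falls less or not at all, and the digested bands coincide, it is cleaved but has no glycan.

Should the spacing be hard to read, try adding Asn-to-Gln forms of wild type, mutant and a cleavage-blocked construct. A cleaved, unglycosylated mutant matches its own counterpart and runs below the blocked one.

Clone the Asn-to-Gln pair now, and use it for binding unless the digest shows that your mutant keeps the sugar.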